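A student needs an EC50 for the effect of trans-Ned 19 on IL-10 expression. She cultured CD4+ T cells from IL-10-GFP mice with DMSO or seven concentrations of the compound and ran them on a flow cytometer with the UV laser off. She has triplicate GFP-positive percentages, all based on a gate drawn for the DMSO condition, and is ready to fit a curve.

Such percentages count every cell brighter than a cutoff, whatever produces the light.

**1. Why should she postpone the fit?**

Trans-Ned 19 can add GFP-channel signal without UV excitation, so her EC50 might describe compound loading.

**2. Would close triplicates reassure her?**

No. Negative cells can cross the DMSO gate reproducibly, and more cross as the dose rises.

**3. Which values should she fit?**

She should repeat the titration alongside identically treated GFP-negative cells, place each concentration's cutoff at the 99.5th percentile of its own negatives, and fit the reporter percentages above those cutoffs.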